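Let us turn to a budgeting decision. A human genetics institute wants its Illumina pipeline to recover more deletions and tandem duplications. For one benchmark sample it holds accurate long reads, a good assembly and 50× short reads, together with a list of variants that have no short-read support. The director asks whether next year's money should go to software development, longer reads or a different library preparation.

Measure how distinctive each missed junction is, and how many error-free reads cross it, before spending anything. It is easy to suppose that the copies are identical and only longer reads can help. Yet you should expect about three quarters of unsupported duplications, and a large minority of unsupported deletions, to have distinguishable junctions.

Begin by building the alternative alleles. Select variants at least 4 kb apart, sort the long reads by allele, and make a consensus with 2 kb flanks. Insist on a single structural variant of the expected size, at least three closely matching spanning reads, and no residual variants on that haplotype. Take care here, because a faulty consensus looks both novel and badly sequenced.

Next, take every read-length window crossing a breakpoint and align it twice, to the local reference and to that reference with only the variant introduced. The fraction scoring better on the edited version is the expected support.

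Now map the real short reads to the alleles and count those crossing a breakpoint without mismatches or indels. Ordinary depth would include noisy reads and other copies. A heterozygous junction should get about 25 reads before errors, so let supported variants set the realistic baseline.

Cross-tabulate the measures and report class fractions, separately for deletions and duplications. Expected support below 0.3 marks an uninformative junction, which argues for longer reads. At least 0.5, with under five clean reads, suggests poor sequencing, which argues for piloting another preparation or chemistry. Some variants have both problems. Where both measures are high, investigate alignment and caller thresholds, since even tiny score gains were counted.

Finally, simulate reads of the same length and depth from the assembly. If sequencing is responsible, the distinctive junctions should gain support.

Budget from your own table, because those rough proportions rest on limited human data at clean loci. The counts identify no mechanism, so they cannot promise that a new preparation will work.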